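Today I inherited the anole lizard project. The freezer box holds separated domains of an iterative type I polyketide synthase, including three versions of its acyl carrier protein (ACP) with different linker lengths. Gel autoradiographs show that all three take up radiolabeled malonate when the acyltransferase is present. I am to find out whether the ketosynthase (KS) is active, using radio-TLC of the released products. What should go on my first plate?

Those bands only establish loading. All three excised carriers could give blank lanes with an active KS, however I vary the incubation. I'll therefore add a reaction with *E. coli* holo-ACP at the same holo concentration, since a naturally free-standing carrier can work where new boundaries fail. Support for this is narrow, but checking is cheap. I'll verify KS priming and loading of every carrier, and run no-KS controls. A KS-dependent spot with only the bacterial ACP would implicate our carriers. If everything is blank, I'll also suspect the KS fragment and try the intact synthase.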